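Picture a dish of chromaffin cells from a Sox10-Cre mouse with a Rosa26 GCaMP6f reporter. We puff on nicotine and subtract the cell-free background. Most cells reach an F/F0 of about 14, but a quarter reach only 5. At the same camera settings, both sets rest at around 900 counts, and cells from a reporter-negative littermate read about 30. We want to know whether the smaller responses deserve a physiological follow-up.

Now, when would we distrust a difference like this? We would worry if the small responders were barely fluorescent, as can happen with patchy TH-Cre labeling. In such cells, autofluorescence may make up most of F0, so dividing by F0 no longer removes the effect of expression.

But look at our resting values. Both sets sit at 900 counts, of which only about 30 come from the cell itself. GCaMP therefore supplies roughly 97 percent of the baseline in each. The observed ratio is one plus the true fractional increase multiplied by that share, so both increases are trimmed by about three percent. That cannot turn 14 into 5.

So we use F/F0 in the ordinary way, and we take the smaller ratios as smaller calcium responses. We compare amplitudes, times to peak and half-widths, and see whether the pattern holds across mice. Then we ask why. A sensible next experiment is to depolarize with high potassium, which bypasses the nicotinic receptors, and see whether the difference persists.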